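Dear colleague,

Why should a dose that bacteria survive in a flask stop them on a plate? Bacillus recovers from the oxidant diamide in broth, yet a fifth as much can prevent every colony on agar. Probably the crowded culture consumes it, whereas lone cells cannot. What looks like a fact about a chemical is partly a fact about its circumstances.

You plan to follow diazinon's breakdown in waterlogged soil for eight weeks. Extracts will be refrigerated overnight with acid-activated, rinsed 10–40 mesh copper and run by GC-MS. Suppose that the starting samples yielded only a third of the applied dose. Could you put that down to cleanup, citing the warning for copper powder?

That explanation moves a result between physical forms, which tends to make them look falsely alike. Powder is your flask and granules are your plate, although here the new setting is the milder one. You would overblame copper, and might overlook poor extraction or a dosing error.

Granules prepared this way return more than 80% of diazinon from solvent, probably because their surface is small. The powder warning therefore cannot account for your shortfall. Spike triplicate soil extracts just before cleanup and compare them with untreated spikes. If recovery is near 85%, look upstream. If it is much lower, check particle size, leftover acid and copper dose before changing methods.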